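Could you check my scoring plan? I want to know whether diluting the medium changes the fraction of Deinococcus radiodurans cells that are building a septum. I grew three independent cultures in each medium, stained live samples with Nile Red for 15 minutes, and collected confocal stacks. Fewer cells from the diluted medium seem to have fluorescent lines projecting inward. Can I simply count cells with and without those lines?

The usual approach is to count visible ingrowths, and its weakness is that a stain can miss a septum that is really there. That happens in live D. radiodurans after a roughly 30-minute pulse of the wall probe BADA, which marks the periphery while leaving septa essentially unlabeled. Your stain is Nile Red, however. It diffuses through membranes and reveals septa without having to be incorporated into the wall, so you can count as planned.

Hide the sample names and settle on one definition of an ingrowth before scoring. Step through each stack so that you do not overlook a septum outside the middle plane. Treat compartments separated by a complete partition as separate cells, and record whether each has a new, incomplete septum. For every culture, divide the number of cells with an ingrowth by the total number scored. Then compare the media, using cultures as your replicates.

A consistently lower fraction in diluted medium means that a smaller share of those cells had visible septa under construction when you sampled them.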